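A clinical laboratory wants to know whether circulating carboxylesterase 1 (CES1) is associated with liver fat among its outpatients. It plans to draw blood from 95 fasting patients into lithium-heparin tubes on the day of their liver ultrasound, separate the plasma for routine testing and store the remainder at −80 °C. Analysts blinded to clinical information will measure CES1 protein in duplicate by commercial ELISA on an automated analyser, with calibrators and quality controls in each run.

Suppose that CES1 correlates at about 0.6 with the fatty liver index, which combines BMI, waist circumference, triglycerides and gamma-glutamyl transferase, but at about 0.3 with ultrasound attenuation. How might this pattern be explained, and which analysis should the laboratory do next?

If this study reached a wrong conclusion despite perfect quality controls, the fault would have to lie in the specimens or in the interpretation, since kit controls test neither.

One possibility is that heparin changes CES1 detection relative to serum or EDTA plasma. Every patient is sampled in the same tube type, however, and a common offset or proportional bias leaves correlations unchanged. To create this pattern, the interference would need to vary substantially between patients and track the index more closely than attenuation. Nothing here suggests that, so the anticoagulant matters mainly when comparing absolute concentrations across specimen types.

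The more plausible error is to treat the fatty liver index as a measurement of liver fat. CES1 is abundant in hepatocytes, is also expressed in adipose tissue and participates in lipid metabolism. Its plasma concentration could therefore follow adiposity, triglycerides or the liver stress reflected by gamma-glutamyl transferase. These are the ingredients of the index, so a correlation of 0.6 could arise with little direct relation to steatosis.

Conversely, noise in ultrasound attenuation could weaken a real association. For noise alone to halve the correlation, attenuation would need roughly a quarter of the reliability of the index, which is unlikely with competent scanning. It probably explains only part of the gap.

The likeliest reading is that CES1 tracks the broader metabolic profile more strongly than liver fat itself, with a modest association with attenuation (a rough 95% interval of 0.1 to 0.5). The laboratory should next regress attenuation on age, sex, BMI, waist circumference, triglycerides and gamma-glutamyl transferase, log-transforming skewed variables, and then test whether CES1 adds information. Relating CES1 to each component will show what drives the 0.6. A persisting association would support a link with liver fat beyond those factors, while its disappearance would suggest that CES1 adds little to routine measurements, although wide confidence limits could leave a small contribution open.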